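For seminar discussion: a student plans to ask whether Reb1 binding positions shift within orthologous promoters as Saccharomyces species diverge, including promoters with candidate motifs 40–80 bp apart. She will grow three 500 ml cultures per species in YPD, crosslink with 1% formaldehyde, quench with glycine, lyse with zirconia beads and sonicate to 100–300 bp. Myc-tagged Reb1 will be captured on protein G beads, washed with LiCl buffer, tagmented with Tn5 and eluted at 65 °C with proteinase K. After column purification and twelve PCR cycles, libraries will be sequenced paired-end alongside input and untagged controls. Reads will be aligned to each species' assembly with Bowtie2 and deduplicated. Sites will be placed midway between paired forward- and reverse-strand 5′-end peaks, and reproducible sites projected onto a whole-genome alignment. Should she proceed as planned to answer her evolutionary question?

What physically determines the 5′ end of each read here? The student wants to locate Reb1 precisely enough to distinguish motifs 40–80 bp apart, so I need those ends to carry sharp positional information. In her protocol, sonication breaks chromatin at variable distances from the protein, and Tn5 then inserts wherever the captured DNA is accessible. Neither step reliably stops at the crosslink.

Taking the midpoint between strand peaks can approximate an isolated site, even with ordinary ChIP data. However, fragments of 100–300 bp will often span both candidate motifs, so their signals will overlap. Two occupied sites could merge into one apparent site between them, and a change in relative occupancy could look like movement. Tn5 may leave some footprint, but it also has sequence and accessibility preferences. Because promoter sequences and nucleosome positions differ between species, those preferences could produce reproducible shifts that resemble evolution. Input and untagged controls cannot restore the missing resolution.

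I am less worried about the rest. Aligning to each species' own assembly limits reference bias, and Saccharomyces promoters are generally similar enough to project onto a whole-genome alignment. A shared Myc tag avoids differences in antibody recognition. Twelve PCR cycles are reasonable, and paired-end reads help distinguish duplicates from independent molecules.

What she needs is a boundary set by the bound protein. Lambda exonuclease digests each strand from its 5′ end until the crosslinked complex blocks it, producing the tight opposing peaks that her analysis assumes. The library chemistry must preserve those stops, so simply adding enzyme to her existing preparation would not be enough.

I would make one change before she proceeds: replace the tagmentation-only preparation with a complete ChIP-exo protocol, including on-bead exonuclease digestion before crosslink reversal. I am confident that the current plan risks merging nearby sites and suggesting false shifts, although it should identify bound promoters. Her cultures, controls and comparative analysis can stay.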